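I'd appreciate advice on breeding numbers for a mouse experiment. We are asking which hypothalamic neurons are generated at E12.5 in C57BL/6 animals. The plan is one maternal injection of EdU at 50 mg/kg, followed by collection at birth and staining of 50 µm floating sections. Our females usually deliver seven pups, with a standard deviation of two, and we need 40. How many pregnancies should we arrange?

Birth-dated neurons arise when progenitors incorporate EdU shortly before their last division. Other cells throughout the embryo take it up too and can be damaged as they continue dividing. In rats, a single dose above about 25 mg/kg can consequently reduce the number born, whereas 10 to 25 mg/kg has little effect on litters and still labels well. Those figures do not establish a safe mouse dose, but they are good reason to test less EdU before breeding more females.

1. Settle the dose first. Pilot 25 mg/kg alongside vehicle controls, taking the morning of the plug as E0.5. Count live pups promptly, and enter zero for any confirmed pregnancy that yields none. Do not rely on postponing the injection to protect them.

2. Get the most from detection. After permeabilization and any in situ hybridization, stain for 30 minutes in a fresh mixture made in this order: PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Troubleshoot this reaction before injecting more EdU.

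3. Inspect the hypothalamus, and use the cortex as a timing check, since this early injection should favor deep layers. If nuclei are bright but litters fall below controls, try 10 mg/kg.

4. Divide the treated mean by the control mean to estimate retention, r. Your planning mean is m = 7 × r.

5. Arrange the fewest pregnancies, n, for which n × m − 1.645 × 2 × √n ≥ 40, giving approximately 95% assurance. You need seven if nothing is lost. Hypothetical losses of a quarter or a half would require ten or sixteen. Replace the 2 with the treated standard deviation once you can estimate it.

6. Mate females in waves and update the calculation as they deliver, because a small pilot gives only a rough answer. Allow separate litters for any further injection days.

Repeated dosing or raising the pups beyond birth would need its own checks, and litter size alone cannot tell you whether labeled neurons are normal.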